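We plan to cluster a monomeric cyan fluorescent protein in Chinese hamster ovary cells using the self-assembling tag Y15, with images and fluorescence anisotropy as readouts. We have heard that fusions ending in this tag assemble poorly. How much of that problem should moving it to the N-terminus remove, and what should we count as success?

For superfolder GFP in HEK293 cells, N-terminal Y15 gives strong assembly and roughly halves anisotropy. Following a C-terminal tag with an HA epitope works about equally well. Our cargo and cells differ, so we will use the N-terminal layout and check the size of the drop against untagged protein at matched expression.

Moving the tag may not produce puncta, because visibility depends on the cargo's own oligomerization. Any work needing visible granules will include a co-expressed, tagged tetramer. We will count lowered anisotropy as successful clustering even when the cells look diffuse.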